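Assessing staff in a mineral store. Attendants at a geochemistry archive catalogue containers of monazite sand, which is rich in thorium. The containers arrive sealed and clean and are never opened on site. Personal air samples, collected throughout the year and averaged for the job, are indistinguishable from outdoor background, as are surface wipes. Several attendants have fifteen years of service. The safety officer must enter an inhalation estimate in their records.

Use the air results. Job averages can seriously understate intake where people raise coarse dust, differ in their tasks and breathe hard, and the most exposed then need urine or lung measurements. Here the sand stays sealed, so there is no dust source to undersample, however long the service. Urine would merely reflect diet.

Multiply the alpha detection limit in Bq/m³ by hours worked and 1.2 m³/h, then divide by six, assuming equilibrium. Record thorium-232 intake as below that value, and assess external radiation separately.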